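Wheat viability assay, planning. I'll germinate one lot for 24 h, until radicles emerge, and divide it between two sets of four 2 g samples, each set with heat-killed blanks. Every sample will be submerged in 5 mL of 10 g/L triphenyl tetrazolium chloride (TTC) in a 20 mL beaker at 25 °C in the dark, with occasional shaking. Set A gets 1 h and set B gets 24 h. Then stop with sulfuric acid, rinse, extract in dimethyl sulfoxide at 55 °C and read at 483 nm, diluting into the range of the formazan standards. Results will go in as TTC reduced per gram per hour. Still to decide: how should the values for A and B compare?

The absorbance measures accumulated formazan, so dividing by time gives comparable rates only if reduction stays steady. Over one hour that is a reasonable working approximation, apart from a short penetration lag. Over 24 hours it isn't. Your seedlings sit submerged with little aeration in 1% TTC, which diverts respiratory electrons and deposits insoluble formazan in the cells making it. The embryos will stain heavily and reduction will tail off, probably within several hours. The 50 mg of TTC is unlikely to run out first.

Microbes growing on seed leakage could add formazan overnight, and heat-killed blanks won't match that if heating also killed the flora. But to restore B's hourly value, they would have to make up most of a day's lost embryo activity, which is unlikely.

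Expect B to contain more formazan in total, but far less than 24 times as much, so its value per gram per hour will be well below A's, probably severalfold. For illustration, four times the formazan would give one sixth of the rate. That would reflect incubation time rather than poorer viability. Use the one-hour value, checking linearity at 0.5, 1 and 2 hours, and report B only as total formazan per gram.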